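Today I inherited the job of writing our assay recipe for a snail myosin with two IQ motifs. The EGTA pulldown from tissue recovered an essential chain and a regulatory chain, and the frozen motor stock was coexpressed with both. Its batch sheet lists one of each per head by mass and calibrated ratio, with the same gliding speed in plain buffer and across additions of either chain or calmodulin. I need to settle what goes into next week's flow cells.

Could the washes have hidden a partner? I would suspect that if the neck had unexplained sites or if free calmodulin sped the motor up, since an EGTA pulldown can retain a tight chain while losing calmodulin completely. But the batch sheet accounts for both sites, and adding chains changes nothing. That leaves no vacancy to explain and no reason to repeat the pulldown in calcium. I will keep the existing coexpression pair, write the recipe with ordinary unsupplemented motility buffer, and use the frozen stock next week.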